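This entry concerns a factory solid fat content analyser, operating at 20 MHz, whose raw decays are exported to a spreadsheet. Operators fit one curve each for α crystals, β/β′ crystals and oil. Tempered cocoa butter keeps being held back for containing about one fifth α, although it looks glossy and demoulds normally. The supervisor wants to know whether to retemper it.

Recheck before retempering, because the α curve can absorb β/β′ signal that one function misses. Record 100 µs of free induction decay plus CPMG echoes. Fit non-negative amplitudes across fixed grids: exp[−½(t/T)²] restricted to 11–13 µs for α; exp[−½(Bt)²]·sin(At)/(At), with A spanning 0.145–0.190 rad/µs, plus 17–45 µs exponentials for β/β′; and exponentials for semisolid (50 µs–2 ms) and oil (2 ms–1.2 s). Fix B using tempered fat, expecting 0.060–0.067 µs⁻¹. Divide each class sum by the total. Validation is limited, so confirm these approximate fractions by diffraction.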